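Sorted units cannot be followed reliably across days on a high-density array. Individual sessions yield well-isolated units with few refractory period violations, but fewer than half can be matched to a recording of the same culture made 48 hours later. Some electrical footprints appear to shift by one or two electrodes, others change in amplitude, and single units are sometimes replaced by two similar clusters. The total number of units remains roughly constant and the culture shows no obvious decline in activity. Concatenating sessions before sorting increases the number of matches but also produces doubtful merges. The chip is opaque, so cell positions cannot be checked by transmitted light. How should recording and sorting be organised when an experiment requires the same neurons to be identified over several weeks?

Record more often and track through short gaps. Cultured neurons move and change waveform, and sorting adds splits, so your losses need not mean cell death.

1. Record continuously if possible, or try 15 to 30 minutes every 4 to 6 hours, with fixed electrodes and temperature. Record immediately before and after medium changes.
2. Sort sessions separately with identical settings. Review similar clusters for merging, using footprints and a refractory gap in their cross-correlogram.
3. Match units one to one on whole footprints, including axonal signals, allowing each to shift independently. Use pairwise concatenation only as confirmation.
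4. Estimate missed matches from separately sorted session halves, and false matches from different cultures.

Analyse only unambiguous tracks. If identity must be certain, add sparse fluorescent labelling and upright imaging, which works on opaque chips.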